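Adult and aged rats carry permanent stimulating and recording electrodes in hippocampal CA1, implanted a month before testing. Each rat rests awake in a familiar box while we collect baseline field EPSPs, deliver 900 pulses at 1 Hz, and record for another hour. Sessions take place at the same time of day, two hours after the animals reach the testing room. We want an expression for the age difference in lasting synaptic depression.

Each measurement arises from a baseline slope B and a later slope P, taken 30–40 minutes after the train. The percentage depression is D = 100 × (1 − P/B).

In an acute slice, we can write approximately D = C × f(t), where C is the tissue's capacity and f rises from zero towards one with time t since dissection. The ratio between ages is then the ratio of their capacities multiplied by the ratio of their f values. Because f rises more slowly in aged slices, equal t does not cancel it. It drops out only when both curves plateau, which is why slice comparisons should start the train at roughly 5–7 hours and verify that flattening.

These rats, however, are recorded awake through long-established electrodes. Nothing has been sliced, so there is no time since dissection and no such factor to remove. Their two hours in the room need no extension.

Calculate D for each rat as usual. The age difference is mean adult D minus mean aged D, reported with a two-sample confidence interval using animals as the units.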